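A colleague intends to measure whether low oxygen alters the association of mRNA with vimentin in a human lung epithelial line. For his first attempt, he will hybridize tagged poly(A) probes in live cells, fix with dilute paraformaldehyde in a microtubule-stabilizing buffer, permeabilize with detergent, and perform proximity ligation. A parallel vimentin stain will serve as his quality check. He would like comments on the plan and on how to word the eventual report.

Replace the fixation and permeabilization with 10 minutes in methanol and 2 minutes in acetone, both at −20 °C, after 15 minutes of recovery from probe delivery. In A549 cells this gives more ligation signal than 1% paraformaldehyde and Triton, with or without the stabilizing buffer, and his line is likely to behave similarly. The proposed quality check cannot detect the shortfall, because vimentin staining and probe volume are similar under both treatments.

He should assess the assay by puncta per probe volume in whole-cell stacks. Untagged probes and cells with depolymerized vimentin should each give next to nothing.

With clean controls, he could safely write that the proximity signal under low oxygen was a given multiple of that in identically prepared control cells. It would go too far to write that methanol preserves native contacts which paraformaldehyde destroys, or that the puncta give the actual number of bound mRNAs, as solvent precipitation might contribute some of them. I recommend proceeding with methanol and acetone for both oxygen conditions and reporting the relative change.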